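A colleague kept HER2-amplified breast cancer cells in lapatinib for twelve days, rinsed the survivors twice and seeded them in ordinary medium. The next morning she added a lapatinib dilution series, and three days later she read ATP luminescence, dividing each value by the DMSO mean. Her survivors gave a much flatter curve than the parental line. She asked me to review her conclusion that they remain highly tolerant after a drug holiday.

Taken at face value, this curve could overstate tolerance and describe a holiday that never happened. A kinase can stay inhibited after its inhibitor has left the medium. If HER2 was still off in the DMSO wells, more lapatinib had little left to do. Should carryover lower the control signal by a fifth, a true viability of 40% would read as 50%.

The essential missing measurement is HER2 phosphorylation in those control wells. I recommend the following repeat.

1. Rinse and seed exactly as before. Collect lysates on days 0, 1, 3, 7 and 15, and at dosing and readout.
2. Blot phosphorylated and total HER2, including untreated parental cells and survivors still on lapatinib. ERK and AKT cannot stand in, because other receptors can reactivate them.
3. Calculate each phospho/total ratio, r. Recovery is (r_washed − r_on-drug)/(r_parental − r_on-drug), where zero means continued suppression and one means the parental level.
4. Pilot the assay length in parental cells. If inhibition is shallow at three days, extend it or report IC30.
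5. Rechallenge parental cells, survivors kept on drug, freshly rinsed survivors and survivors whose HER2 has just recovered. Resting them longer risks losing the tolerance itself.
6. Report change from time-zero counts beside DMSO-normalised values, and corroborate tolerance with caspase activity divided by viability. Growth-rate correction cannot repair the problem, since it relies on the same DMSO wells.
7. Test any second compound after recovery, both with and without lapatinib, and confirm that the cells are still tolerant.

Evidence for this carryover in persisters is thin and comes from a different inhibitor, so her blot may well show prompt recovery. Until she has it, she can write that the cells were "less responsive when rechallenged one day after washout, although HER2 suppression may have persisted."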